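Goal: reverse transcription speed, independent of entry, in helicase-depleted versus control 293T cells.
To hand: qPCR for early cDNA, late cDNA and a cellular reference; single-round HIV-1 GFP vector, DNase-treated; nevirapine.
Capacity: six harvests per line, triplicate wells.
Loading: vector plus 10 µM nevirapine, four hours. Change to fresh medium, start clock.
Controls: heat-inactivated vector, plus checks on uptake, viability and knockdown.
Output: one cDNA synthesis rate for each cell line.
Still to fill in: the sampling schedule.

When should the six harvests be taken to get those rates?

Your qPCR counts molecules that have passed an early or a late point in reverse transcription. How fast either count rises depends partly on how many particles are participating, so the information about speed lies mainly in the delay between the two curves, each scaled to its plateau. For that delay to mean synthesis time, both landmarks must be crossed after the drug is removed.

DNase and heat-inactivated vector address plasmid carryover, the cellular reference handles recovery, and your uptake and viability checks cover gross differences between the lines. None of these shows that nevirapine holds the particles at the start of the template.

That is doubtful even at 10 µM. Nevirapine slows polymerization without terminating chains, so it suppresses long products much more effectively than short ones. Four hours could allow substantial synthesis of the short early product even while late cDNA and GFP are fully blocked. Your clock would then time the completion of partly made molecules, together with drug clearance. If the helicase affects progress under the drug, the lines would also get different head starts. Neither closer sampling nor subtracting the starting signal would recover the missing interval.

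You can do without the block, because entry precedes both landmarks and largely cancels from the delay between them. You only need infection synchronized well enough to resolve the curves. Cold binding followed by washing and warming should provide that, without leaving an inhibitor to wash out. With six harvests, most should cover the first several hours, when the products are rising, and one must be late enough to approximate their plateaus.

So drop the nevirapine loading, bind the vector in the cold, wash, and harvest at 1, 2, 4, 6, 9 and 16 hours after warming. Correct copies per cell for cell growth over that period. For each line, divide the length synthesized between the amplicons by the delay between their half-maximal times, and report that as an effective rate that includes strand transfers and pauses.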